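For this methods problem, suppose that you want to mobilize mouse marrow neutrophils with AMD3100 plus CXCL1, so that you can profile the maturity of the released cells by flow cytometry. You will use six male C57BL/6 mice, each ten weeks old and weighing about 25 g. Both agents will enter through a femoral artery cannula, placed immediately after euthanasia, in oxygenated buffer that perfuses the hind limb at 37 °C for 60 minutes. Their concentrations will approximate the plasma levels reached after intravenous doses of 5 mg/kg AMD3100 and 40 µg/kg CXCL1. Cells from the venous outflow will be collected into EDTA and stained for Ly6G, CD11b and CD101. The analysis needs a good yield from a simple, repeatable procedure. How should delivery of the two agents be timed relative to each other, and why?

The two agents act on opposing sides of one balance. AMD3100 blocks the CXCR4 signal that retains neutrophils in marrow, while CXCL1 drives their exit through CXCR2. Simultaneous delivery is the obvious choice, provided that nothing in this preparation favors a stagger.

In an intact mouse, the blood response to AMD3100 peaks later than the response to CXCL1, which might suggest giving AMD3100 a head start. Those peaks, however, also reflect distribution, clearance and the return of cells to tissues. Here both agents reach the marrow directly at sustained concentrations, and released cells accumulate in the collection tube, so there are no blood peaks to align. Receptor blockade itself is rapid, and pretreatment would use up part of a limited hour of combined exposure.

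Continuous CXCL1 could desensitize CXCR2 or lose its gradient as it enters the tissue. Fresh perfusate keeps supplying the vascular side, though, and egress begins within minutes, so any decline is more likely to taper a good harvest than prevent it. Giving CXCL1 first would spend that early response while retention was still intact.

Timing could also influence which cells emerge. CXCL1 favors mature cells rich in CXCR2, but it would do so in any order of delivery, and the released population is the intended subject. Activation can raise CD11b under any schedule too, while CD101 and Ly6G should still resolve maturity. EDTA meets the cells only after they leave, so it cannot impair egress.

Both agents should therefore be mixed in the same buffer and infused together from the start for the full 60 minutes, with the outflow collected throughout. This removes retention while supplying the exit signal, and should yield more neutrophils than either agent alone, most of them mature. Confidence is high that this gives a good, repeatable yield, and moderate that no staggered schedule would slightly exceed it.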